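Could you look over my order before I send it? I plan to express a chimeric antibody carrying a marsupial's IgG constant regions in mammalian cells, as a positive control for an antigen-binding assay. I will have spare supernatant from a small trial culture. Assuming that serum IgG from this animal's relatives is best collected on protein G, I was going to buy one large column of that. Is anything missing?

Get small protein A and protein G columns first. Serum can mislead you: flying fox family serum can prefer G, while recombinant black flying fox IgG1 purifies on both. Your marsupial Fc needs its own check.

Put equal volumes of trial supernatant through each column, staying under capacity. Compare heavy chain in the load, flow-through and eluate, then test antigen binding with equal amounts of intact IgG. Order the large G column if much of the antibody runs through A and stays on G. If A recovers it well and it binds antigen, buy A.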